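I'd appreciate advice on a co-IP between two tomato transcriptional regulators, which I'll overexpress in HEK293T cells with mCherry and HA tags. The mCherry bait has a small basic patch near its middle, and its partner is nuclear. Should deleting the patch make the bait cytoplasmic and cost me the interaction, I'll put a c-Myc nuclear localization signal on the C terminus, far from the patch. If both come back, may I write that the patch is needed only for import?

No, and the distance doesn't protect you. When tagged Arabidopsis VIN3 and VAL1 are overexpressed in those cells, a remote signal restores the deletion's co-IP, although a one-residue change in the native motif removes most or all association without displacing VIN3 from the nucleus. Your tomato pair needs its own test.

Make that test on full-length bait with no c-Myc signal. Find the patch's four-residue classical import core and replace only the third residue with alanine, since importin is most forgiving there. If you know a nuclear paralog that associates badly, also try its third residue. Confirm that the mCherry is nuclear, and choose a different substitution if it isn't. Then precipitate the mutants alongside wild type, the deletion, its rescued version and mCherry alone, from comparable inputs.

If the HA partner comes down normally, write that a binding role remains unresolved, because the basic residues might do both jobs. If a well-expressed nuclear mutant loses it, write that localization alone cannot account for association, and assay the purified pair with and without importins.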